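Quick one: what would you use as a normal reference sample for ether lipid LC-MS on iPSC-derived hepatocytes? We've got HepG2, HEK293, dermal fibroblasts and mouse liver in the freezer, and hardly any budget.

I'd use hepatocytes differentiated from a healthy iPSC line alongside your samples, ideally the parental or isogenic line. Ether lipids vary with cell type, maturity and medium, so nothing in your freezer defines normal for these cells. Aim for about a million cells from each of three differentiations. Spare pellets from a neighbouring lab using the same protocol are a cheap second best.

Of what you have, pick the dermal fibroblasts as a positive control, provided they're from a healthy donor and at low passage. They contain readily measurable plasmalogens and are the standard cells for diagnosing ether lipid defects. Liver is naturally low in plasmalogens, so a lower level in your hepatocytes needn't mean a deficiency.

HEK293 is better when you need plenty of cheap material for method development. HepG2 makes a poor baseline because it has tumour lipid metabolism and can be very low in plasmalogens. Stocks may differ, so measure yours against the fibroblasts before using it as a hepatic comparison. Mouse liver is mainly useful for checking extraction from tissue, since species and diet change the profile.

For run quality, pool a little of every extract and inject it every six to ten samples. Add an internal standard before extraction, ideally a deuterated plasmalogen, and normalize to protein or total phospholipid in the same class. Wash cells well and extract some unused medium too, because serum contributes ether lipids. Keep acid out of the extraction, since it cleaves plasmalogens, and store single-use aliquots at -80 °C.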